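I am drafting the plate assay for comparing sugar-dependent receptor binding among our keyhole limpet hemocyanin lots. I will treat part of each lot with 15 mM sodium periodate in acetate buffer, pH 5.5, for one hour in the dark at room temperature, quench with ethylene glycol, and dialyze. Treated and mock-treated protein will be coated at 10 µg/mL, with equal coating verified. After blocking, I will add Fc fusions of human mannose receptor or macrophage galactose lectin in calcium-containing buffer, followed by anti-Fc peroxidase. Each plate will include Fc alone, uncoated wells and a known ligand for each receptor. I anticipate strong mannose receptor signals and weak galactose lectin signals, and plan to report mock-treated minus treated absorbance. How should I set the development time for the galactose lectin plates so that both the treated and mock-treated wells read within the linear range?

The brightest wells will set your development time, so you need to know which those will be. Unequal coating is already checked, and dialysis removes residual periodate. Aldehydes left by oxidation could capture proteins, and hemocyanin's copper might contribute some colour during a long development, but Fc alone on each coating should reveal both effects.

Will periodate actually lower galactose lectin binding? It cleaves between adjacent free hydroxyls, so it reliably destroys exposed mannose, galactose and GalNAc. That suits your mannose receptor assay. Keyhole limpet hemocyanin, however, carries GalNAc capped at position 3 by galactose or fucose. With an acetamido group at position 2 and position 3 occupied, that GalNAc has no vulnerable pair of hydroxyls, and it survives while its cap is oxidized. If the damaged caps are then shed during dialysis or coating, you uncover terminal GalNAc, the preferred ligand of the human galactose lectin.

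A weak signal from intact protein could thus become a strong one after treatment. If you developed long enough to bring up the mock wells, the treated wells could saturate. Mock minus treated would then be negative, with its size clipped by the reader. Even within the linear range, it would combine sites destroyed with sites uncovered, and could misrank your lots. Fc alone would miss this because the new binding is real lectin binding. I cannot say how much cap will be lost without deliberate hydrolysis, but against a weak starting signal, a little could reverse the difference.

I would therefore run one pilot plate with treated and mock protein from every lot, reading it repeatedly without stopping the reaction. Choose a time at which the brightest sample wells, quite possibly the treated ones, are still rising linearly, and use it for both. Include matching wells with free GalNAc as a competitor. Report the two absorbances separately, and compare lots by the binding that GalNAc blocks on mock-treated protein, since the periodate wells cannot be assumed to be a sugar-free baseline.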